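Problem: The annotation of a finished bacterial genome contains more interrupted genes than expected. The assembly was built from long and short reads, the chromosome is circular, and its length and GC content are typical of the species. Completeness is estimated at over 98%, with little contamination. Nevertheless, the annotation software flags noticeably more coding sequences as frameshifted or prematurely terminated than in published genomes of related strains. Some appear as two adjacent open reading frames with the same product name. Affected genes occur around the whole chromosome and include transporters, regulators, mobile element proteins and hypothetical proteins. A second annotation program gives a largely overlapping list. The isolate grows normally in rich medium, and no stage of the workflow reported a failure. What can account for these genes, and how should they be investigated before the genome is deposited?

The likeliest cause is residual indel errors from the long reads, especially in homopolymers. Real pseudogenes probably contribute too, particularly among mobile elements, and differing annotation methods can inflate the comparison. Completeness scores and normal growth exclude neither errors nor real gene loss, and both annotators read the same sequence.

1. Reannotate two or three close relatives with the same pipeline to confirm the excess.
2. Map both read sets to the assembly and inspect 20 to 30 affected genes, locating each disruption against an intact homologue. Short reads that restore the frame indicate an assembly error, while agreement of both read sets with the assembly supports a real mutation.
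3. Check short-read coverage and identity. Gaps or depth below about 25x weaken polishing, and widespread substitutions suggest reads from different isolates.
4. If errors dominate, correct the long-read consensus (Medaka with the matching model for nanopore), then run Polypolish and Pypolca with --careful. With R9.4.1 reads, Medaka can add many indels to a hybrid assembly yet improve the final result, so judge it only after the short-read steps. Reannotate, expecting the count to approach that of the relatives.
5. Resolve important remaining sites by PCR and Sanger sequencing, priming outside any repeats. If many remain uncertain, rebasecall or resequence.

Deposit read-supported disruptions as pseudogenes, and never edit a base merely to restore a frame. A confirmed excess, especially with abundant insertion sequences, may reflect recent adaptation to a restricted niche.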